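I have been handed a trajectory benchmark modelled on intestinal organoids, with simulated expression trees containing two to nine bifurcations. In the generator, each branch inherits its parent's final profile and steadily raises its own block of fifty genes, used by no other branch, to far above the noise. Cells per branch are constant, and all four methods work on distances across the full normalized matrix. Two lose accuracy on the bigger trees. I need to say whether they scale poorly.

Simulated labels are a fair answer key only when expression preserves the tree. That can fail when branches take unconstrained random directions, as in Splatter paths, and unrelated segments increasingly land together. Here, though, every branch moves along its own genes, so it cannot fold back towards an earlier segment. There is no projection to squash branches together either.

I will therefore score as usual, using normalized mutual information for branches and pairwise ordering agreement along the longest true trajectory. I can report the decline as those two methods' difficulty with larger trees.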